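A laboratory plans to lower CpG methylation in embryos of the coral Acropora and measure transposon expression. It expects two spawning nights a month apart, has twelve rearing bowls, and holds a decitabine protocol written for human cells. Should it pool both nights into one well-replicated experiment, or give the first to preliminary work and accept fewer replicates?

The first option stakes everything on a compound behaving in an unfamiliar species as it does in a familiar one. Both efficacy and toxicity can shift with such a move, and replication corrects neither. If decitabine merely sickens the coral, a season's embryos could produce a precise stress profile, mistaken for a response to demethylation.

That outcome is uncertain in Acropora, but cytidine analogs cannot be assumed to work in invertebrate embryos. Zebularine gives a small, usable loss in the annelid Owenia, yet it, decitabine and 5-azacytidine are all highly toxic to the anemone Nematostella, where GSK-3484862 works well.

The first night should therefore compare decitabine, zebularine (10 to 100 µM) and GSK-3484862 (5 µM) with solvent controls in three crosses, using multiwell plates since twelve bowls are too few, scoring gastrulation and sequencing for methylation. The second should use the lowest effective dose that preserves the body plan, with replication set by the measured loss.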